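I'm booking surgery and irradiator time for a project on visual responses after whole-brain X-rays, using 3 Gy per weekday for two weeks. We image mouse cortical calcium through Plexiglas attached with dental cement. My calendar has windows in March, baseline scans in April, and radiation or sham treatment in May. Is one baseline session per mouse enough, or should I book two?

Move the window surgery to after the last fraction and drop the baseline sessions. That much radiation can impair an installed Plexiglas and cement window, making visual responses look smaller even if the cortex is unchanged. Extra baselines cannot separate the two explanations, and neither can shams, whose windows never meet the beam.

Randomize same-age mice now, treat them in May, then implant everyone together and compare irradiated with unirradiated animals at each visit. The optical effect remains unquantified and the evidence is preliminary, so check vessel crispness whenever you image.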